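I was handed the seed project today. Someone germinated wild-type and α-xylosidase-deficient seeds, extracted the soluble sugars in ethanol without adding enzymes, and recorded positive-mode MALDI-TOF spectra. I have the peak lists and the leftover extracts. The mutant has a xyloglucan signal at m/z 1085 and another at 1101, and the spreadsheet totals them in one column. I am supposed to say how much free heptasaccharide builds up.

I can't trust that total yet. It treats 1101 as a potassium adduct, but free xyloglucan fragments in these seeds can be substantially oxidized. Swapping sodium for potassium adds 15.974 Da, oxygen adds 15.995 Da, and our MALDI cannot separate them.

I need high-resolution negative-mode LC-MS/MS, where deprotonated ions carry no metal. I'll search for 1061.341 and 1077.336, then fragment the heavier ion. Losing 136 Da instead of the usual 120 Da would put an extra oxygen on the reducing-end residue. I'll integrate each form separately, and leave molar proportions until I have standards.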